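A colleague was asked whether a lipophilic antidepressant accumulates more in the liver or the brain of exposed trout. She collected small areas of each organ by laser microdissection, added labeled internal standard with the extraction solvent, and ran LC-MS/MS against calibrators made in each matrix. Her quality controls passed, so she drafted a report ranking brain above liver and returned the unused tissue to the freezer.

The ranking is premature. Microdissected liver and brain may yield very different fractions of their drug, even enough to swap places. Her controls could pass regardless, since they entered after the cutting was finished. She should homogenize leftover liver and brain from those same fish. For each organ, she should take the geometric mean of the per-fish ratios of microdissected to homogenate concentration, then divide that organ's microdissected values by it, keeping its uncertainty. Until then, her report supports only the presence of drug in both organs.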